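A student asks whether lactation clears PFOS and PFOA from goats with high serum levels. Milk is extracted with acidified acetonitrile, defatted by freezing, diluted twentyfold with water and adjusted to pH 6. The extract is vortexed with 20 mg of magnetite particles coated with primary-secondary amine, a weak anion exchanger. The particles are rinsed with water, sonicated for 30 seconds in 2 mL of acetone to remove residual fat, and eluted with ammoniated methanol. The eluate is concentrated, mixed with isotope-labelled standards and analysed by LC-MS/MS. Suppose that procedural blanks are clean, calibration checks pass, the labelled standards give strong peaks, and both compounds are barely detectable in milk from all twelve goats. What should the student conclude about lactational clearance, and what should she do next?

A small peak means that little PFOS or PFOA reached the instrument. For it to mean that little was in the milk, the compounds must have left the milk proteins, bound the particles, stayed through both washes and survived elution and concentration. The labelled standards joined after all of that, so they vouch only for the final measurement.

Severe ion suppression or an insensitive instrument would have weakened those standards, so I can drop both explanations. Clean blanks exclude contamination but say nothing about loss. Acidified acetonitrile normally releases these compounds from protein well, and they do not partition strongly into fat. After twentyfold dilution at pH 6, the amines should be protonated and the analytes anionic, so capture is plausible, and a water rinse should leave them bound.

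The acetone step is harder to dismiss. A weak exchanger holds anions only while its amines carry charge, and that charge need not persist when buffered water is replaced by an unacidified aprotic solvent. Acetone also removes the hydrophobic contribution to retention and dissolves both compounds well. Primary amines can react with it too, although I cannot say how much in 30 seconds. Sonication in 2 mL could thus act as an elution, sending the analytes to waste with the fat. This is my leading suspect, though ion pairs can survive organic washes and the loss is unproven.

The biology gives further reason for doubt. From general knowledge, both compounds pass into ruminant milk, at concentrations well below serum, so I would expect measurable amounts in highly exposed goats. Twelve similar results offer no reassurance when all went through the same procedure.

She should conclude nothing yet about lactational clearance. Next she should spike milk with the labelled standards before extraction and measure them in both the final eluate and the saved acetone wash, against an extract spiked at the end. If they turn up in the acetone, she should omit or replace that wash, then reanalyse all twelve milks with standards added at the start once recovery is acceptable.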